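Dear student,

When honey loses antibacterial strength after catalase is added, a quick reader puts the entire loss down to peroxide, which catalase destroys. But the enzyme also blunts methylglyoxal, a second antibacterial component, for reasons still unsettled. Peroxide's share can come out too large.

Microscopists have a similar difficulty when they stop cells digesting their own contents and count the labelled spots that pile up. Prolonged treatment can change the count in mutants unable to perform this recycling at all, perhaps by interfering elsewhere. In each case, the tool has a second effect on the thing being measured.

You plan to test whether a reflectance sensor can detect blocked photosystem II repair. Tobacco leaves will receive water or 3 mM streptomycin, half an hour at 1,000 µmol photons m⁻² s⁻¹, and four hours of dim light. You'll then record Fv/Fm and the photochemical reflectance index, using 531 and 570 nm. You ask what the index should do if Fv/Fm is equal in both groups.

Your design also reads a drug's effect through a signal with several inputs, so a change in any of them will be credited to the intended target. Streptomycin is your catalase, and the xanthophyll cycle your methylglyoxal. The index falls as zeaxanthin rises, so I suspect it will be lower in treated leaves. You might then claim to detect damaged photosystems when you were detecting pigment.

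My reason is that streptomycin slows zeaxanthin epoxidation even after mild stress that leaves Fv/Fm equal. The epoxidase's nuclear encoding offers no assurance, because the effect appears indirect and may follow blocked repair. Evidence is thin, but allow for roughly ten extra points of de-epoxidation state, which your sensor may or may not resolve.

Freeze each measured patch for HPLC, sampling water controls throughout recovery too, and plot the index against de-epoxidation state. If both treatments fall on one line, report the signal as zeaxanthin retention.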